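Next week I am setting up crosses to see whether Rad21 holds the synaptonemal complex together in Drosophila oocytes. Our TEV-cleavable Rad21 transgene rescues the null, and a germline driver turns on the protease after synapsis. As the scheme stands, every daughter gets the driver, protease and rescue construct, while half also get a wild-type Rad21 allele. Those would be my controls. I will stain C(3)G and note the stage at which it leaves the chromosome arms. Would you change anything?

Make the protease transgene heterozygous in the parent, so each Rad21 genotype has protease-free sisters. Those are your negative controls.

Daughters with a wild-type allele still incorporate cleavable Rad21, and cutting it can destabilize the assembled complex. Expect roughly half the full shift in them, which your current baseline would conceal. Count them as an intermediate experimental class.

Score about 30 ovarioles per genotype, and test each induced class against its protease-free sisters by Mann-Whitney. Other labs have had varying outcomes, so verify the intermediate shift in your own stocks.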